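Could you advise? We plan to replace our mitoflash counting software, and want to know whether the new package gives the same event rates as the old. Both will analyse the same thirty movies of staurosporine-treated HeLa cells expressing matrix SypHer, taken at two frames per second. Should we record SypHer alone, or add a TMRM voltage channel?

A drug combined with an indirect readout does raise a question, because treatments can change how cells generate a signal. Pheromone does so in yeast, brightening reporters even when their promoters aren't specifically induced. Staurosporine can work the other way, leaving many depolarizations without a pH flash. Findings vary, so anyone measuring the drug's effect should check with concurrent TMRM, reporting both depolarization rate and the fraction that flash.

To bias a comparison, however, the pH response has to differ between its two sides. Yours are two programs reading identical files. A depolarization without a flash is equally absent for both, so any disagreement comes from the analysis.

Record SypHer alone. Run both packages, compare their counts movie by movie, and inspect the flashes on which they disagree.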